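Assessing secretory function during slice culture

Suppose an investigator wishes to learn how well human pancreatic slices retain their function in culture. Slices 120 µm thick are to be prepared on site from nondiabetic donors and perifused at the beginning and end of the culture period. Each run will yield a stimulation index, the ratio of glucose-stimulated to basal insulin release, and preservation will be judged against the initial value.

The initial measurement should follow 24 hours of rest in culture. Slices give a lower index on the day they are cut, so a baseline taken then makes later cultures appear better preserved than a rested baseline would. Whether the low value reflects passing stress or insulin leakage that inflates basal release remains unresolved. Because a ratio can change through either of its terms, absolute basal and stimulated insulin should always accompany it. Donors also differ widely, so judge each culture against rested slices from the same pancreas.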